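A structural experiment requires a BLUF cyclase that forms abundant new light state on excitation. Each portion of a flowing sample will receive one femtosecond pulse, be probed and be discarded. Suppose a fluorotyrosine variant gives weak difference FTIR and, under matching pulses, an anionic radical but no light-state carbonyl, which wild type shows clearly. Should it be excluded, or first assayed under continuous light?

Rejecting a protein for its response to a flash can be risky, because repeated excitation lets a scarce but lasting product collect. This, along with activity already present in darkness, probably explains why an apparently stalled cyclase can work well under a lamp.

Accumulation, however, requires repeated chances, and here each molecule gets one pulse. Molecules already switched on cannot supply newly formed light state either. Yield per excitation is exactly what the experiment depends on, and the pulsed infrared measurement reports it.

Exclude the variant without further assays, and proceed with wild type or another protein that gives a clear 1694 cm⁻¹ band.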